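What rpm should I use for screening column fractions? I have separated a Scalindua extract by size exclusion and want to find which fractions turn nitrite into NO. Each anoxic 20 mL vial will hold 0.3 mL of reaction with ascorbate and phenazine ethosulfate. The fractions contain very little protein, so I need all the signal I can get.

Start at zero rpm. Your large headspace helps, probably by drawing off inhibitory NO, but diffusion should clear such a thin layer within minutes. Shaking has been observed to reduce activity in Kuenenia preparations, so it could hide your weak fractions. Stand the vials in the dark at 30 °C and follow nitrite loss for two to four hours.

That observation is unexplained and rests on little evidence. For Scalindua, run one active pool both still and shaken, in replicate, each with enzyme-free blanks. Adopt shaking only if it improves the blank-corrected rate.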